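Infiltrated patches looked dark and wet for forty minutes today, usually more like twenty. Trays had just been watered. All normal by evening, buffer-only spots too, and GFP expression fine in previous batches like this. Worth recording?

Yes, it's worth one line in your notebook, but nothing is wrong. Freshly watered plants have well-hydrated leaves and more humid air around them, so the infiltrated liquid takes longer to clear. The buffer-only spots behaving the same way and the full recovery by evening both fit that.

You could write: "Trays watered just before infiltration; patches cleared in about 40 min (usually 20), including buffer controls; all normal by evening."

Carry on and harvest or image on your usual schedule. If you'd like more consistent clearing times, water at a fixed interval beforehand, such as the previous afternoon.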